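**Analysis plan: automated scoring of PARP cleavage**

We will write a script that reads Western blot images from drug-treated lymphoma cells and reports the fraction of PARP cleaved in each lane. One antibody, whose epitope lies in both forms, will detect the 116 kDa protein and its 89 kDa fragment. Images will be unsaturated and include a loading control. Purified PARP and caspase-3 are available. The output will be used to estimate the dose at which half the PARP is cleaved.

The obvious script would return F/(F + I) from the fragment and intact signals. That assumes equal signal per molecule. With purified junctophilin-2, forms sharing a complete epitope can give very unequal signals, which might reflect unequal antibody binding. Our PARP antibody could be free of such bias, but neither loading controls nor exposure checks would tell us.

We will therefore run several dilutions of one partial caspase-3 digest for both Coomassie staining and blotting. Stain intensity divided by sequence-calculated mass will give approximate relative moles, and we will compare fragment-to-intact ratios between methods.

If they match, the script will use the raw formula. Otherwise, we will attempt a correction, defining each form's response factor r as blot signal divided by relative moles:

Cleaved fraction = (F/rF) / (F/rF + I/rI).

The calculation must recover the composition of a separate digest, including when spiked into denatured PARP-free lysate. A barely visible fragment will prompt a trial of another antibody.

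Until one calculation passes, the script will report only each band's change across doses and withhold the half-cleavage estimate.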